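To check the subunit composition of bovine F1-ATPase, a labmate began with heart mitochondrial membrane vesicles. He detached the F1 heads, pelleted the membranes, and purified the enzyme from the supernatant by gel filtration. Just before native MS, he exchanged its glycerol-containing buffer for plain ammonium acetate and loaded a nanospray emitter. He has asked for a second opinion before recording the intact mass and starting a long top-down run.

Removing the glycerol was the right call. Keeping 5% is worthwhile when complexes must be ejected from crowded native vesicles, because it offers mild supercharging to shed their modest lipid load while stabilizing membranes that would otherwise aggregate. His enzyme, however, came from the supernatant and is now a soluble complex. The emitter contains no bilayer to disperse or stabilize, and leftover glycerol could simply broaden his peaks. He should spray from plain ammonium acetate without a supercharger, record the intact mass under gentle conditions, and continue to fragmentation.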